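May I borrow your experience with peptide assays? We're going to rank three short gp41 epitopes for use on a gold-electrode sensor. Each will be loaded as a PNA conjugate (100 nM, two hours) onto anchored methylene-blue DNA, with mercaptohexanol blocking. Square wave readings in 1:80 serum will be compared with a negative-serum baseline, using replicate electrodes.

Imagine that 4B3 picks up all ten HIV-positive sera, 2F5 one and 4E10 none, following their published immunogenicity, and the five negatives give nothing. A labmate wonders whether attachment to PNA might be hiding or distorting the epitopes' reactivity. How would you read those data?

Your labmate's idea is physically reasonable, since a tether can crowd a short peptide or change how it folds. All three share the attachment chemistry, but that doesn't guarantee the effect cancels. The 4E10 epitope is hydrophobic and normally sits against a membrane, so it could present or load less well than the others.

Consider how large that effect would have to be, though. To overturn your ranking, it would have to hide 2F5 or 4E10 reactivity in nearly every patient while sparing 4B3. Antibodies to the immunodominant region containing 4B3 are almost universal in established infection, whereas those to the two membrane-proximal epitopes are uncommon. Your pattern is therefore what well-presented peptides should give. The 4B3 result shows that the format supports binding, and the single 2F5 response suggests that this epitope is accessible too. A weak response could have been lost, but wholesale masking is unlikely.

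The other thing I'd consider is the baseline. Positive sera differ from your negative serum in more than specific antibody, often including higher total IgG, so fouling or binding to the DNA and PNA might not subtract out. However, those same positive sera give nothing on the 4E10 electrodes, which carry the same scaffold, reporter and blocking layer. Together with the five silent negatives, that argues strongly against a general serum effect producing the 4B3 signal.

I'd read the data at face value and take 4B3 forward. It is clearly the best of the three, with 2F5 and 4E10 both poor diagnostic choices and not really distinguishable at one versus zero out of ten. Nothing here suggests that PNA has distorted the ranking. If you later want to claim that these patients lack 4E10-like antibodies, confirm that the monoclonal binds that electrode, but choosing your sensor epitope doesn't depend on it.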